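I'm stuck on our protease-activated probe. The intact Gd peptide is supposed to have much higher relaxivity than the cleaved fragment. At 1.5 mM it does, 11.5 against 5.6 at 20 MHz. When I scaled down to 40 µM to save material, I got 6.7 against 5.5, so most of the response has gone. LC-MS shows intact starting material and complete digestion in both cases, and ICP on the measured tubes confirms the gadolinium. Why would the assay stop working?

My best bet is that the intact peptide self-associates at 1.5 mM. Aggregates tumble slowly, which raises relaxivity, and dilution or cleavage breaks them up. That explains why only the intact value falls, and LC-MS and ICP would miss it. The monomer's response is probably close to 6.7 against 5.5.

To check, dilute the concentrated intact sample to 1.5, 0.75, 0.3, 0.1 and 0.04 mM, keeping buffer, pH and temperature fixed. Calculate (R1 minus buffer R1)/[Gd] for each tube, and repeat the next day in case disassembly is slow. A fall towards 6.7 would support association, and DLS on the top sample could corroborate it.

Run a fresh matched blank too, since 40 µM adds only about 0.25 s⁻¹. A blank error is unlikely to explain this, though, as it would shift both values equally.

For a working assay, stay above the transition and save material with the smallest volume your instrument measures reliably. If you need a response at 40 µM, try both forms in 4% albumin against an albumin blank, since selective binding of the intact probe could restore the gap. Failing that, add a lipid or albumin-binding group on the portion that is cleaved away from the gadolinium.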